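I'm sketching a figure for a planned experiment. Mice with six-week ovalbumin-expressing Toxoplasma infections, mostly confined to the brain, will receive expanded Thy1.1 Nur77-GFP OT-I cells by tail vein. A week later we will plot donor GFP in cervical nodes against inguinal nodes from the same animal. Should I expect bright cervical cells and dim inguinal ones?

That figure assumes both that the control site is negative and that the indicator can tell negative from positive. When neither has been verified, a flat result could mean a response everywhere, a response nowhere, or an assay that cannot see one.

Both assumptions are unsafe here. Day-seven GFP in expanded cells can be the same with or without antigen, for reasons still unknown. Inguinal nodes can also hold as many divided donors, proportionally, as cervical nodes, even with scant parasite DNA outside the brain. You could get matching bars and wrongly infer no recognition.

Redraw the figure around dye dilution, and add mice infected at the same time with the parental strain. Apply CellTrace Violet immediately before injection, then plot the percentage of Thy1.1 cells that have fully lost it, by node and strain. Expect both sites to stand about four- to sixfold above their parental controls.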